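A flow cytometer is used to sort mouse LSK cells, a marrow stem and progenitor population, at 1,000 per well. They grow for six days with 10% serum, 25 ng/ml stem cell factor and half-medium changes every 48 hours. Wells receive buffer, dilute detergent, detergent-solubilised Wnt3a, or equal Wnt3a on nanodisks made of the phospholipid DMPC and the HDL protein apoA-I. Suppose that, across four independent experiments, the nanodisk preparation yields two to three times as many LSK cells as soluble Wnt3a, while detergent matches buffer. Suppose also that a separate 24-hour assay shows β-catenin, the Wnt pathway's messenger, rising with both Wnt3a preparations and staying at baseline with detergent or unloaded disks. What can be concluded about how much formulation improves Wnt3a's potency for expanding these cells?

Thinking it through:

Two to three times as many cells across four experiments looks like a real difference between the preparations, but what produced it? Detergent toxicity could depress the soluble arm, except that detergent matches buffer, so I can set that aside. Could sorting variation explain it? Even random counting error on 1,000 cells is only about three percent. Medium changes might remove some loosely settled cells, but should do so similarly across wells.

What enters the culture along with Wnt3a? The disks bring DMPC and apoA-I, replenished whenever the treatment is renewed. Together these make an HDL-like particle that accepts cholesterol from membranes and exchanges lipids with cells and serum. Membrane cholesterol influences growth factor signalling, proliferation and differentiation in blood progenitors. With stem cell factor as the only stated added cytokine, modest changes in survival or retention of the LSK phenotype could matter. Serum already supplies lipoproteins, but fresh cholesterol-free disks need not behave like them. I cannot be sure of the direction, since cholesterol removal can also restrain proliferation.

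How large would the effect need to be? A twofold to threefold gain requires just one to 1.6 extra doublings over six days, or roughly 12 to 20 percent more net growth daily. That seems within reach of a biologically active carrier.

Doesn't the unloaded disk control settle this? It shows that disks do not raise β-catenin at 24 hours. They could still increase cell numbers through another route, and they are absent from the six-day comparison. The carrier's contribution and any improvement in Wnt3a delivery are thus combined in one number.

My reading is that the nanodisk preparation yields more LSK cells at this dose, while the improvement in Wnt3a's potency remains unknown and could be nil. I am confident of that limitation, though unsure how much the carrier contributes. To estimate potency, I would add matched unloaded disks to the expansion assay and compare Wnt3a dose curves, each against its own carrier.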